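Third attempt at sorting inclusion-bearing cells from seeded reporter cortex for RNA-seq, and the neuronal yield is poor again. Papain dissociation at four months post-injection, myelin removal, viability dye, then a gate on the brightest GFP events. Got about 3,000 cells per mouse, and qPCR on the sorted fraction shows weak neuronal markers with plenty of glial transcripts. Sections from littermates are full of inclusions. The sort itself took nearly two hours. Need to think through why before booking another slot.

Four months may simply be too late. In seeded synuclein-GFP cortex, neurons can die within a week or two of forming an inclusion while astrocytes carry theirs for months, so my sections could be full of inclusions with few in neurons. The timing depends on the line and injection site, so I need to check ours.

I could well be losing neurons during dissociation too. Adult cortical neurons tolerate it badly, and those with inclusions probably fare worse. The gate could compound this, since bright GFP needn't mean an inclusion, and microglia can be autofluorescent or full of engulfed reporter.

Before booking, I'll stain littermate sections for NeuN, GFAP or Sox9, and Iba1 alongside pS129, picking inclusions by GFP because microglial ones usually lack pS129. If the inclusions are largely glial or neuritic, I need an earlier harvest, perhaps four to six weeks after a cortical injection, or later for a striatal one.

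If they're in neuronal somata, I'll do one prep and check neuronal markers after digestion, after myelin removal and in the discarded fraction, then look at some bright events under the microscope. Early loss calls for gentler trituration and cold, oxygenated solutions. If the neurons reach the sorter, I'll exclude CD11b and ACSA-2 positive cells, set gates against unseeded reporter and GFP-negative cortex, and use a 100 or 130 µm nozzle at low pressure, collecting into lysis buffer within 30 minutes.

If that pilot fails, I'll switch to laser capture, or sort fixed somata on NeuN and pS129 for probe-based sequencing, accepting that this may miss some dying cells. Sorting nuclei would lose the cytoplasmic inclusion that identifies the cells. A few hundred clean neurons would be enough for a low-input library.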